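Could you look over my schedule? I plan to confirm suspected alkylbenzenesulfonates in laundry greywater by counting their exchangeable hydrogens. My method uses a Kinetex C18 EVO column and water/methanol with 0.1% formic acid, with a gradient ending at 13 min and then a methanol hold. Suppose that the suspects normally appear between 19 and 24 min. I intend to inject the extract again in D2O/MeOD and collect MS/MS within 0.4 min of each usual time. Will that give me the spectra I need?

Those windows could miss them entirely. In D2O/MeOD on this column, long-tailed anionic surfactants from the methanol hold can elute up to about 10 min earlier, bunched into sharper peaks near the gradient's end. First run dodecylbenzenesulfonate in both eluents, using unscheduled full scan and a long hold, and extract its mass across each run. If it moves forward, try acquiring and matching all late peaks from 11 min to beyond 24 min, looking first at 13 to 16 min. That range is only a first guess, so set its final limits from your standard.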